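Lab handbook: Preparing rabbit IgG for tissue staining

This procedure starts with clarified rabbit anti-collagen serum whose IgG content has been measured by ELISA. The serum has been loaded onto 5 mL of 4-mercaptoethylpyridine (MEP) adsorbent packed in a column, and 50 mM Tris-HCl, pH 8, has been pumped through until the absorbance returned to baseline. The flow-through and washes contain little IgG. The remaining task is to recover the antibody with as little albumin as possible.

The standard eluent, 50 mM acetate at pH 4, can fall short in concentrated particle suspensions, where stronger acetate may help more than lower pH. A column continually receives fresh buffer, so use the standard eluent here.

1. Pump it through until the absorbance peak has passed. Stronger acetate could needlessly reduce purity.
2. Neutralize the fractions promptly to limit acid exposure.
3. Compare eluted with bound IgG by ELISA, and check albumin on a gel, because experience with MEP elution varies among laboratories.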